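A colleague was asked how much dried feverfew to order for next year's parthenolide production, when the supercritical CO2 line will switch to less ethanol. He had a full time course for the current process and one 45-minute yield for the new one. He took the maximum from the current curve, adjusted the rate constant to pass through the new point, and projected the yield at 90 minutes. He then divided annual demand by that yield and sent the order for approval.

Review: Hold the order until the 90-minute yield has been measured. The calculation assumes that both fluids eventually release the same amount, but less ethanol can lower the plateau itself. One point cannot distinguish slow extraction from extraction that has nearly stopped.

The purchasing risk is large. Suppose the current process is essentially complete at 45 minutes and the new one gives 40% as much. A common plateau predicts 64% after doubling. If the new curve has already flattened, expect about 44%, which requires nearly half as much herb again as he would order.

The curve might instead keep rising. Published results go both ways, so check this feedstock. Collect calibrated, timed fractions under both conditions through at least 90 minutes, at production's solvent-to-feed ratio, F = flow × time / herb mass. Fit cumulative yield per kilogram to Y = A(1 − exp(−kF)), with independent A and k for each process. Divide demand by the new process's own 90-minute yield, allowing for downstream losses. Then reconsider whether the ethanol saving pays for the additional herb.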